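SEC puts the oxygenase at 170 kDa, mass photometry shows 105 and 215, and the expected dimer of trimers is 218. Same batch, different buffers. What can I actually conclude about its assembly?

You can conclude that the oxygenase forms species consistent with a trimer and a dimer of trimers under the mass photometry conditions. Your 105 and 215 kDa peaks match the expected 109 and 218 within the usual error of about 5%. A reversible equilibrium between them is the likeliest explanation, but you haven't yet shown that they interconvert, or which is active.

The 170 kDa value isn't good evidence for a third species. SEC reports hydrodynamic size, and two forms exchanging quickly can run as one intermediate peak. A compact hexamer, or one that sticks slightly to the resin, could also elute there. The measurements differ in concentration as well as buffer, since mass photometry usually runs at tens of nanomolar and SEC at micromolar, so dilution alone could account for the trimers.

I'd first repeat the mass photometry in SEC buffer at about 5, 15 and 50 nM, reading immediately after dilution and again after thirty minutes. A hexamer fraction that rises with concentration supports an equilibrium, and one that falls with time shows dissociation after dilution. A fixed ratio suggests very slow exchange or a population that can't assemble. Include the original buffer at one matched concentration to isolate the buffer effect, and remember that counts represent particles, so each hexamer contains twice as much protein.

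Then run SEC at three loads spanning roughly a hundredfold range. Earlier elution at higher loads also supports reversible association. If the peak stays put, SEC-MALS will give a mass independent of shape and resin interactions. Sedimentation velocity across several concentrations is the better choice if you need an affinity beyond the mass photometry range.

For now, you could write: "Mass photometry detected species consistent with trimers and hexamers, while SEC gave an intermediate apparent mass."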